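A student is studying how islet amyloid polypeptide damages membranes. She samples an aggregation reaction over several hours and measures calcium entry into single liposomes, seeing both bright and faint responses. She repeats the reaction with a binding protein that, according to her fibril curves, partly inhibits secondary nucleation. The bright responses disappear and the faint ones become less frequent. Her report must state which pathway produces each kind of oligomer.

**Question 1. Can she call the oligomers behind the bright responses secondary products?**

She cannot, even tentatively. Partly blocking fibril surfaces should leave some secondary production and spare primary production. Complete loss exceeds that prediction, so the protein may be neutralising oligomers after they form. She should write that activity was abolished and its origin is unresolved.

**Question 2. Which experiments would establish the origins?**

She should plot each population against fibril mass, repeat the reaction with about 2% seeds, and try a chemically unrelated secondary-nucleation inhibitor, comparing reactions at their own half-times. A primary product should rise early, become scarce with seeding and survive that inhibitor. A secondary product should rise with fibrils, dominate seeded reactions and decline with that inhibitor. The faint population could therefore be secondary despite being less sensitive.

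**Question 3. How can she check for neutralisation?**

She should add the binding protein to preformed aggregates and count both populations. Lost activity would show action after formation, without proving binding or disassembly. The evidence for this behaviour comes from Aβ42, so her peptide needs its own check.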